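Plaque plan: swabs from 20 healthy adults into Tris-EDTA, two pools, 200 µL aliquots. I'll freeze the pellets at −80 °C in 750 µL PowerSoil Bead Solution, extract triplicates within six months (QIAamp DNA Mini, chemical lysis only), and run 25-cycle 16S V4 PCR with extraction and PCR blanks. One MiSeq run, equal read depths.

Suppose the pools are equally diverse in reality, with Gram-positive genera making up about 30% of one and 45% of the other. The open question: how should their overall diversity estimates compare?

Let's start with lysis, because without bead beating we may recover tough Gram-positive cells less efficiently. The pools contain different amounts of them, so we can't simply assume that the bias cancels. We can, though, estimate how much would be left over.

Suppose, as a rough illustration, we recover Gram-positives at half the efficiency of everything else. Our 30% becomes about 18%, and our 45% becomes about 29%. The part of Shannon diversity due to the split between the two groups falls by about 0.15 in the first pool and 0.09 in the second. That opens a gap of only 0.06, against a total that might be around 3. Even at one-fifth efficiency, the gap is about 0.05, because both pools shift together. Differences in diversity within each group could add to or offset this, but we'd need strong bias and quite different internal structures to get a large separation. Richness should be fairly robust too, since a partly lysed genus is still detected unless it was already near the limit.

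Next we should ask where the DNA sits after thawing. Freezing in Bead Solution can release some of it into the liquid. If we spun the tubes and discarded that liquid, we would selectively lose DNA from fragile cells. We can avoid this by carrying the mixed suspension into extraction, with lysis buffer and ethanol scaled to its volume. Nothing in the plan requires that loss, or suggests different handling for the two pools.

We should therefore expect about equal overall diversity estimates, with any gap from lysis likely to be small. Both may sit somewhat off their true values, and the Gram-positive shares may read below 30% and 45%, so we shouldn't treat those proportions as exact or read biology into a Shannon difference of around a tenth.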